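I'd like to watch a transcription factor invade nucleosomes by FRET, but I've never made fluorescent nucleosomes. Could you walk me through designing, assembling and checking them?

I'd use Widom 601 DNA with Cy3 at one end and Cy5 on H2A K119C, so that invasion lowers FRET.

1. Place the binding site roughly 8 to 25 bp inside the labelled end. Make the 147 bp DNA by PCR with a Cy3 primer and purify it. For TIRF, add a biotinylated linker opposite.

2. Label octamer containing H3 C110A with Cy5 maleimide, removing thiols beforehand and free dye afterwards. Buying labelled octamer saves weeks. Alternatively, put both dyes on the DNA, about 80 bp apart, for a single acceptor per particle.

3. Mix about 1 µM DNA with octamer at ratios of 0.8, 1.0 and 1.2 in buffered 2 M NaCl. Dialyse gradually into low salt over a day at 4 degrees.

4. Look for one shifted band containing both dyes on a 5% native gel. Remove substantial free DNA on a 5 to 30% sucrose gradient, and confirm that high salt abolishes FRET.

5. Titrate your factor into 5 to 10 nM nucleosomes, expecting to need perhaps 100 times more than for naked DNA. Include controls lacking the site or the acceptor, since nearby protein can brighten Cy3.

Store them concentrated on ice, and dilute just before use into buffer with 0.1 mg/mL BSA, because disassembly mimics invasion.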